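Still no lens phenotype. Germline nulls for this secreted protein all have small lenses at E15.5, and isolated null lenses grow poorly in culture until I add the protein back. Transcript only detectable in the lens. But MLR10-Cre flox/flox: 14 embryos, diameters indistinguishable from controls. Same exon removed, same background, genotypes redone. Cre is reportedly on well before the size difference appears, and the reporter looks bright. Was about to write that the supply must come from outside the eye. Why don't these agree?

Most likely your conditional lenses still make enough protein, since even an early, standard driver can delete incompletely. Because the protein is secreted, a minority of cells escaping Cre can supply their neighbors, whereas the germline null has no source at all. I wouldn't write that it comes from outside the eye, since the expression and culture results both favor the lens. A bright reporter shows recombination at the reporter locus, and your allele may delete less readily.

I'd consider the explanations in this order.

- Deletion is incomplete. Even 80% allele deletion leaves 20 to 40% of cells with a working copy. Measure the intact exon by qPCR in DNA and RNA from cleanly dissected lenses, removing the vascular tunic. Add an exon-specific in situ probe, such as BaseScope, at E12.5 and E15.5, looking particularly for epithelial escapers. If you find them, use Cre-positive flox/null embryos, so each cell needs only one deletion. Also try an independent lens driver, as even a later one may delete your allele better and reveal the defect. That doesn't hold everywhere, so check its deletion and expression domain too.
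- Protein made before deletion persists. MLR10 starts around E10.5, and an early deposit in the capsule or matrix could last for days. If the transcript is gone but protein remains, delete earlier with Le-Cre. Keep it hemizygous and include Cre-only controls, since it can cause small eyes itself.
- The recombined allele isn't a true null. This is unlikely with the same exon removed, but if the alleles were made separately, delete yours through the germline and check that homozygotes have small lenses.

The quickest functional test is to culture conditional, control and null lenses in your existing assay, one per well, then measure their RNA and, if possible, the protein in the medium. If conditional lenses grow normally in isolation, they have their own supply or store. Rescue of null lenses by their conditioned medium would strengthen that case. If they grow poorly and added protein rescues them, despite normal size in vivo, an outside source becomes credible.

I'd pursue that source only once both transcript and locally made protein are demonstrably gone, ideally with two drivers agreeing. For now, you can write: "No reduction in lens diameter was detected in 14 MLR10-Cre flox/flox embryos at E15.5. Because deletion may be incomplete, this does not exclude a requirement for the gene in the lens."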